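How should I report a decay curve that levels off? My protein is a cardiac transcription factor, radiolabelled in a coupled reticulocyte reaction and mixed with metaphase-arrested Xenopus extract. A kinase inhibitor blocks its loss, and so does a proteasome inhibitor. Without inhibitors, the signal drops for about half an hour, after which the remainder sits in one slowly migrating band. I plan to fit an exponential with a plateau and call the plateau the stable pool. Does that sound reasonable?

That fit could assign your protein a stable pool that was partly created by its preparation. Reticulocyte kinases can add phosphates during translation. Where intermediate forms are destroyed and hyperphosphorylated ones are spared, molecules that arrive partly modified reach safety sooner.

Divide your next translation into untreated, plain-bead and phosphatase portions. Treat the last with agarose-bound alkaline phosphatase for 30 minutes at 37°C, with enough beads to leave only the fastest band, and incubate the plain-bead control alongside it. Avoid soluble phosphatase, which would follow the substrate into the assay. Clear all three through desalting spin columns to remove beads and free label.

Mix 2 µL of each, at similar counts, with 18 µL of one extract at 25°C. Withdraw 2 µL samples over an hour, and express the total of every band relative to the starting total.

If the treated protein reaches the slow band later and leaves less behind, your original plateau was inflated. If the curves match, carry on without treatment. The precedent is a single muscle transcription factor, and protection has not been established in cells, so describe any residue as an extract finding.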